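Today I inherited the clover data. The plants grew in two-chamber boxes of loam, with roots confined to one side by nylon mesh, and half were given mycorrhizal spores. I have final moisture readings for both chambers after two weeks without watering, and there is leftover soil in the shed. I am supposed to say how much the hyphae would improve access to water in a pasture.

Moisture behind mesh reflects hydraulic contact as well as uptake. Drying loam can lose that contact, so my treatment difference might just show hyphae reconnecting the chambers. The evidence is slim, so I'll check our soil.

I'll evaporate wet, fungus-free cores with and without a central mesh, tracking potentials above and below. With a retention curve, I'll treat root-chamber moisture as the upper reading and obtain two predictions for the far chamber. If controls fit the meshed prediction and colonized boxes fit the undivided one, I've detected no depletion beyond what continuous soil allows.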